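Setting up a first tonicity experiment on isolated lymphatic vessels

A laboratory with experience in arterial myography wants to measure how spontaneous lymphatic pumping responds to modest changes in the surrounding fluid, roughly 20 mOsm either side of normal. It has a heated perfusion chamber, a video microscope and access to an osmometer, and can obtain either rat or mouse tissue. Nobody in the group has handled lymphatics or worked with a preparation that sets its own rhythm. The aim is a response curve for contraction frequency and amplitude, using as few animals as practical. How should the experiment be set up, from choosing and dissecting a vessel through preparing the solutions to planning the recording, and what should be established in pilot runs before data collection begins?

I'd use rat mesenteric collecting lymphatics, which pump reliably and provide several segments per animal.

1. Dissect in albumin-containing saline, touching only fat. Cannulate in the valve direction and equilibrate in mannitol-free saline for 45 minutes at 37°C, with both ends at 3 cmH2O.
2. Prepare one reduced-NaCl HEPES saline at 280 mOsm with 5 mM glucose, adding mannitol for 290, 300 (control), 310 and 320, so ions stay constant. Verify by osmometer. Avoid sorbitol and high glucose, which themselves slow some lymphatics.
3. Superfuse continuously, applying 15-minute steps in balanced order with control between them. Track diameter automatically, and finish calcium-free to normalise amplitude.
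4. Pilot with two or three rats to establish stability through sham changes, bath exchange time, response timing, washout and absence of evaporation. Check how long the mannitol control matches ordinary saline. Rat diaphragm vessels allow only about 20 minutes in mannitol; if yours are similar, use a five-minute baseline and one step per segment.

Budget provisionally for six to eight more rats, adjusting for pilot variability and counting each animal as one replicate.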